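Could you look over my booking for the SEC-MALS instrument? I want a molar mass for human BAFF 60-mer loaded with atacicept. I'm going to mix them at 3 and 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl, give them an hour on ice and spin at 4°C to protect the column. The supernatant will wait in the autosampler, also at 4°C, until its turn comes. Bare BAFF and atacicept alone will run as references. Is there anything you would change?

Yes, I would change both the fraction you inject and the autosampler temperature. Your mixture will precipitate heavily during its hour on ice, and the spin will take the complex out of the liquid. The detectors would then see free atacicept with little or nothing ahead of it. That precipitate dissolves again at room temperature, so you can get the complex back.

1. Bring the column, running buffer and autosampler to room temperature beforehand. A chilled vial invites the precipitate to return while it waits.
2. After the cold spin, move the supernatant to a spare tube and hold it until you have found the complex.
3. Redissolve the pellet in your HEPES buffer at room temperature, and do not put it back on ice.
4. Clear any debris with a room-temperature spin, inject the solution and collect the peak ahead of free atacicept.
5. Examine that peak by negative stain beside bare BAFF, since aggregates elute early too. Coated particles measure about 340 Å and bare ones about 220 Å.

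Take your molar mass from the early peak of the redissolved pellet.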